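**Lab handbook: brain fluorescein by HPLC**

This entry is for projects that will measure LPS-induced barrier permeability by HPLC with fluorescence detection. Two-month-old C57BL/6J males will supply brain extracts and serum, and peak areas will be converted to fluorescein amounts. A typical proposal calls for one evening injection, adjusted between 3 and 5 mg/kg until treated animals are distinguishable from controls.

That dose range may contain no usable single dose. Leak can be too slight at the bottom and mice can die at the top, whichever detector you use.

1. Pilot 2 mg/kg on two consecutive evenings against 4 mg/kg once, under approved humane endpoints. The repeated schedule produces leak, apparently with low mortality, but results differ among laboratories.
2. Inject intraperitoneally an hour after lights-off, under red light, because morning dosing yields less leak. Match PBS controls to each schedule to account for handling.
3. Record survival 24 hours after the final dose, since a usable model must be survivable. Then inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously.
4. Anesthetize 45 minutes later, collect serum and perfuse before dissecting, to clear dye from the vessels.
5. Divide fluorescein per gram of tissue by fluorescein per microliter of serum to correct for circulating dye.
6. Retain one injection if it gives clear, survivable leak. If both schedules fail, inspect lighting, LPS potency and the assay first. If only the repeated schedule passes, use it throughout the project.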